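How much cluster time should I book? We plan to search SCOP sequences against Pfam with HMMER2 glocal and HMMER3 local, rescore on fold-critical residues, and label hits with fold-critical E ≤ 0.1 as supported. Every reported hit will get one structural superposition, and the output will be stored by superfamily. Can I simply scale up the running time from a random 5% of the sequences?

Best answer. You have one threshold serving two tools that select and score their output differently, which can let unequal shares of their mistakes through. With these programs, HMMER3's reported wrong-superfamily hits pass 0.1 more readily than HMMER2's, probably in part because they were already filtered for high scores.

For that to affect a booking, though, the label would have to decide which jobs run. You superpose every reported hit. Moving either cutoff would relabel some hits without adding or removing a single job.

So scale up as planned. Time the searches, rescoring and superpositions on your random sample, multiply by twenty, and add your usual margin.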